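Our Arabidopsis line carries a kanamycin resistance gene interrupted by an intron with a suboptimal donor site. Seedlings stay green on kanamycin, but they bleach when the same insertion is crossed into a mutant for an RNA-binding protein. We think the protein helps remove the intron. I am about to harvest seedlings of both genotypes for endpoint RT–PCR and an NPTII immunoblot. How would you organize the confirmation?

Start with a pilot on wild-type seedlings grown without kanamycin. Staying green can require less NPTII than a blot detects, so this line may yield little visible spliced product in either genotype. That would understate a real defect.

If wild-type bands are clear, proceed with this line. Otherwise, make a series of donor sites ranging from the current one to a consensus site. Cross each insertion into the mutant so that position effects are matched, then score resistance, RNA and protein throughout. The best donor cannot be predicted reliably, so let those measurements decide.

Use the weak donor for seedling photographs. For gels and blots, use an intermediate donor giving plentiful product in wild type and distinctly less in the mutant. Both genotypes may stay green with it. Include the consensus version to prove that detection works, and present all versions together.

While the new lines grow, measure the existing message by exon-junction quantitative RT–PCR. Validate the primer on plasmids with and without the intron, and normalize to another transcript from the same T-DNA.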